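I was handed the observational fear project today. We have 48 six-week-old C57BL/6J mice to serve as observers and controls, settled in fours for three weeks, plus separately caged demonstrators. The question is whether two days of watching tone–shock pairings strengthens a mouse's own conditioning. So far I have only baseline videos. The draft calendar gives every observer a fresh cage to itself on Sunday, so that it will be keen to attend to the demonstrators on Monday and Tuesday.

Sunday's move is what I most need to change. Brief isolation can raise social interest, but in this strain, starting it even 24 hours before observation can weaken subsequent fear acquisition. I would risk shrinking the effect I want to measure.

I will move each foursome into a clean cage together and reunite them after Monday's session. Nobody has untangled which night matters, so they get company on both.

Each observer first gets five minutes in the chamber with one unsignaled priming shock (0.5 mA, two seconds). It then watches two demonstrators receive ten pairings each day while its cagemates wait out of earshot. On Tuesday it spends about 15 minutes alone before five tones and five pairings.

I will score 100 × seconds immobile / seconds scored, taking the 28 preshock seconds of trials 7–10 as direct acquisition. Tone-only and unpaired controls get matching housing and priming.

The housing evidence is thin, and isolation might impair conditioning generally. To find out, I would cross housing with observation and test the interaction.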